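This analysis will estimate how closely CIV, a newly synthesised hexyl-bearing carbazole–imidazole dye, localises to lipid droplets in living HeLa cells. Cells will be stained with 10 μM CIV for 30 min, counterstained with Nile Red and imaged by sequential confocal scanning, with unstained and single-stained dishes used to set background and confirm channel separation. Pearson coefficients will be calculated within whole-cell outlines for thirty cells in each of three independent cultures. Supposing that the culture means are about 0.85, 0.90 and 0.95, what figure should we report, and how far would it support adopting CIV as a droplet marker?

The culture is the independent unit, so the three means give an average of 0.90 with a standard deviation of 0.05.

CIV or its solvent could injure cells and alter their lipid distribution. To create this correlation artificially, however, 10 μM for 30 minutes would have to cause substantial redistribution of both dyes. That is unlikely in cells that remain spread and free of blebs, although longer exposures would need their own viability check.

Nile Red does more than mark droplets, since it also stains membranes, particularly in its red emission. Two lipophilic dyes could therefore correlate through shared membrane staining. This would matter if diffuse signal dominated the images, but bright droplets should dominate the variance when its yellow-gold emission is collected. The single-stained dishes already address bleed-through, and the cell outlines exclude empty background that would inflate the coefficient.

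The figure to report is Pearson's r = 0.90 ± 0.05 (mean ± SD, three cultures, thirty cells each). Together with coincident puncta in the images, it is strong support for adopting CIV as a droplet marker in live HeLa cells under these conditions. It describes how closely the intensities covary and does not mean that 90% of the dye is in droplets.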